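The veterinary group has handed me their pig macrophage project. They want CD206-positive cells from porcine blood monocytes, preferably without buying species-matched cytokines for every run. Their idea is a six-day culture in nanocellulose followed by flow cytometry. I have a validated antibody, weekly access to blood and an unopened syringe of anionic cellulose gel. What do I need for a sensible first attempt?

That syringe most likely contains carboxylated fibrils, so a weak response to it would not tell me the idea had failed. Human monocytes care which anionic group they meet, even when stiffness and substitution are alike. Phosphate turns most of them positive, carboxylate about half as many, and sulfate hardly more than bare cellulose.

My first choice is therefore phosphorylated wood nanofibrils, 0.5%, with around 0.84 mmol/g phosphate. After autoclaving, I will work 100 µL of 10× PBS into 1.9 mL of gel and follow with 100 µL of dense cell suspension. Those small additions preserve about nine-tenths of the starting concentration. I will plate 40–50 µL portions, cover with medium to 200 µL, and add 100 µL on day three.

I cannot assume pigs respond like people, and even the human evidence is limited to a few donors and one phosphorylated material. I will split each animal's cells among this gel, the syringe gel at matched storage modulus, unstimulated plastic and an M-CSF/IL-4 control. Day-six viability, positive fraction and intensity will decide whether we continue.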